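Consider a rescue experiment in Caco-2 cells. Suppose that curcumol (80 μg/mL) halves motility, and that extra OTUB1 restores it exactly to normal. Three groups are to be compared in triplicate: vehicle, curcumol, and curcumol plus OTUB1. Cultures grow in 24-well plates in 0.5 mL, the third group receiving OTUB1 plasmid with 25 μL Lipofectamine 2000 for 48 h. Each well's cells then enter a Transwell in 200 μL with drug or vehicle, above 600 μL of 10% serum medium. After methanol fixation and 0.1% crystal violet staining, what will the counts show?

If equal numbers of healthy cells entered each insert, the counts would follow motility, at about 100%, 50% and 100% of vehicle. However, a Transwell count depends on how many living cells are loaded as well as how readily they move.

A well of a 24-well plate normally receives roughly 1–2.5 μL of Lipofectamine 2000. Here it receives 25 μL, at least ten times as much and 5% of the culture volume. Over 48 hours, that much cationic lipid is likely to kill or detach many of the cells and leave the survivors stressed. Only the third group is exposed, and each well's cells are transferred without adjusting for viable number, so the loss carries directly into the count. For illustration, if a quarter survived and moved entirely normally, the rescue group would read only 25% of vehicle.

A fair test needs a titrated dose of about 1–2 μL, empty-vector transfection of the other two groups, and equal numbers of viable cells in every insert.

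As written, vehicle will give the highest count, and curcumol about half as many, or fewer if it also reduces cell number. **The OTUB1 group will probably fall below curcumol alone, possibly with very few stained cells, so a real rescue will appear to have failed because of transfection toxicity.**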